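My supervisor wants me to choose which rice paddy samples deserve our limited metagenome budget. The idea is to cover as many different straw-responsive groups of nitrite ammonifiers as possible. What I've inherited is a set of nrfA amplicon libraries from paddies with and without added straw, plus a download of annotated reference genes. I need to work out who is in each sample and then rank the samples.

What should count as a different group? One genus can carry distant versions of nrfA, while close versions occur in unrelated phyla. With ordinary labels, much of the variety I'm ranking could collapse into "unclassified Bacteria." So I should first give every reference sequence its tree-based clade and attach that to all six ranks, from `CladeX_Bacteria` through `CladeX_Genus`. After reclassifying, I can rank samples by their responding clades and deepest supported taxa. I'll also use OptiClust, because large, greedily built OTUs might hide a straw response altogether.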